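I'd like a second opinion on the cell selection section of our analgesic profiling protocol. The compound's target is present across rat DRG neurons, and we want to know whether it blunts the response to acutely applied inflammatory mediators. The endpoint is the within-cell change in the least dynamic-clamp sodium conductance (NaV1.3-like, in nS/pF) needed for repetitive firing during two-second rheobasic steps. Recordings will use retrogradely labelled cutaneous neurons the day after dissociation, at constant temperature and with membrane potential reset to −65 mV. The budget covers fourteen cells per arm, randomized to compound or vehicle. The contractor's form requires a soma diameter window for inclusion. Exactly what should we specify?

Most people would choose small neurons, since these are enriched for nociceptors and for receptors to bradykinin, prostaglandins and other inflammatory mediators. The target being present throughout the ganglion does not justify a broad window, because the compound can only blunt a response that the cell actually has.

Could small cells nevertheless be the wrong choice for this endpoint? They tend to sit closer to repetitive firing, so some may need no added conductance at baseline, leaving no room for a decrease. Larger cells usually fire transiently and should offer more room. Excluding cells already at zero would not solve this, since a cell just above zero still has very little to lose.

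The remaining question is whether mediators actually move the larger cells, and reasoning cannot settle that. Experimental evidence suggests that they do. In cutaneous neurons above about 30 µm, the conductance threshold falls by half or more. Small neurons start near their tipping point and end at a similar level, so their absolute shift is severalfold smaller and easily lost in scatter.

That knowledge rests on small samples, and the size boundary is approximate. It does not mean that small neurons are unaffected by inflammation, only that this endpoint shows little change in them. Since your target is present across sizes, nothing obliges you to use them.

On the form, I would specify a soma diameter greater than 30 µm in both arms, with transient spiking at baseline that converts to repetitive spiking under added conductance. Have the contractor confirm the shift in a few vehicle cells before committing the budget. Measure the threshold at each condition's own rheobase, and compare absolute changes in nS/pF. Some thresholds may reach zero during the mediators, and those cells belong in the analysis, which rules out log ratios.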